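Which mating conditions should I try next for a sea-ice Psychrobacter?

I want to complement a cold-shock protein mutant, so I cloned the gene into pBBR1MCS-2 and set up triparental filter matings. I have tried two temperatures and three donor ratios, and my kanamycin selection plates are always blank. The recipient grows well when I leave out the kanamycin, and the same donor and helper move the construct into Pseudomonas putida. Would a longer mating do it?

Reading those blank plates as poor mating could cost you weeks, because DNA that arrives but cannot replicate also gives no colonies. Despite its broad host range, pBBR1MCS-2 fails in some Psychrobacter strains. Get a native-replicon shuttle such as pPS-BR, or add a Psychrobacter plasmid's replication gene, promoter and origin to your backbone. Reports are mixed, and plain pBBR1 works in at least one strain, so mate both empty vectors into your mutant. Colonies with only the shuttle implicate replication. Confirm intact plasmid and retention without selection, then reclone.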